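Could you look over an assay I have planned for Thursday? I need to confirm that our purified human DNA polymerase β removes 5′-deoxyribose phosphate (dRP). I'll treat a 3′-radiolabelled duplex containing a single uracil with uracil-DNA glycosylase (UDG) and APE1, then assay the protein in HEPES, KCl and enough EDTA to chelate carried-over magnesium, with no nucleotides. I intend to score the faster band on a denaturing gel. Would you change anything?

Your buffer is reasonable as it stands. The enzyme for which I would change it is Bacillus subtilis LigD, which detectably releases dRP from a UDG/APE1 gap only when it has Mn²⁺ and the templated nucleotide to fill that gap. You are using polymerase β, whose lyase acts on unfilled gaps, and the chemistry itself calls for neither metal nor nucleotide.

Let UDG and APE1 finish before the DNA meets the EDTA, because APE1 needs magnesium to cut. Divide the incised DNA between two tubes, adding polymerase β to one and the same volume of its storage buffer to the other. Incubate them together under your usual conditions. Then move both to ice and add fresh NaBH₄ to 100 mM, so that the remaining dRP survives electrophoresis.

Separate the strands by urea-PAGE and express the faster, dRP-free band as a fraction of all the incised DNA. Compare it with the tube lacking polymerase, since some dRP is lost spontaneously. Go ahead on Thursday with the mixture you describe.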